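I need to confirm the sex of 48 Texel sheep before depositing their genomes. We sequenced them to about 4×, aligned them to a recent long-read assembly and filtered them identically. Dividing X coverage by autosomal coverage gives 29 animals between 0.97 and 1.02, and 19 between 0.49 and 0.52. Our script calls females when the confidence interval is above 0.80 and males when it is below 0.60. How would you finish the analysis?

Keep the script's cutoffs. They cause trouble when the ratio is shifted downward across the whole dataset, as happens with sheep mapped to Oar_v4.0. There, ewes lie around 0.74 and miss the female threshold, so the cutoffs have to be set from the observed clusters. Your groups already sit at the theoretical 1.0 and 0.5, which shows that your pipeline has no such shift.

For each sheep, divide the length-normalised X read count by the corresponding value for each of the 26 autosomes. Take the mean as Rx, and divide the standard deviation of those ratios by √26 to get the standard error (SE). Report XX where Rx − 1.96 × SE > 0.80 and XY where Rx + 1.96 × SE < 0.60.

Unless an interval is unusually wide, you should get 29 ewes and 19 rams. Leave any animal meeting neither condition undetermined, compare the calls with the flock book to catch label errors, and include the assembly, filters and thresholds in your submission.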